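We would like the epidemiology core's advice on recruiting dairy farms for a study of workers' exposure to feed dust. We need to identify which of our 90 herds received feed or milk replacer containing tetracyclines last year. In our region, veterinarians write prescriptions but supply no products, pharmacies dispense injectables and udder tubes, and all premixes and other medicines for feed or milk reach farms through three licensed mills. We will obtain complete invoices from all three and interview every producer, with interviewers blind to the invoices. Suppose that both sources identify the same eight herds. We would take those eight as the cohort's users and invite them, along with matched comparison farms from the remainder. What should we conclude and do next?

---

Agreement between two sources is persuasive unless both can miss the same farms for the same reason. The first candidate is a supply route outside the invoices that producers also fail to report. Here veterinarians supply nothing, pharmacies dispense injectables and udder tubes, and every medicine for feed or milk passes through the three mills. A powder stirred into calf milk replacer would therefore be invoiced even if the producer never thought of it as medicated feed.

Poor recall or reluctance could hide use in an interview, but would not erase an invoice. Interviewers cannot steer answers towards records they have not seen. Stock bought earlier and fed last year could escape that year's invoices, but the producer would also have to omit it, and exact agreement across 90 herds gives no sign of either problem.

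Tetracycline could also arrive without anyone ordering it for feed. Waste milk from injected cows can contain residues, but that liquid is not a medicated product whose handling raises dust. Mills can carry traces from one batch into the next, which neither source would reveal. That possibility would matter to a claim that comparison farms have no tetracycline at all, but it does not make them users, and such traces should be far below medicated concentrations.

Finally, user farms may be larger or rear more calves, and so differ in dustiness. That bears on the later exposure comparison, for which matching is already planned, and does not change which herds received the products. With 82 remaining herds, there should be reasonable scope to find matches.

Complete records of the only supply route, confirmed by blind interviews with every producer, justify high confidence in the classification. The eight herds should be accepted as last year's users and invited, together with their matched comparison farms, as proposed.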